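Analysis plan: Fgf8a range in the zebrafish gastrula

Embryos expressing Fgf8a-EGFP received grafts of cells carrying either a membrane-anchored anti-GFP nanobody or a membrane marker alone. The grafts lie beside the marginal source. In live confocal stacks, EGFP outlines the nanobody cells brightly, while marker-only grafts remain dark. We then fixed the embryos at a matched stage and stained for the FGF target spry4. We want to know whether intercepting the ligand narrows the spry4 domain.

We will use the nanobody grafts as planned. A normal phenotype under a trap is misleading when the trap has never been seen to bind its ligand, which can happen even with a compatible tag, as with EGL-17::YPET in worms. Here the ligand accumulates on nanobody cells and not on control grafts. Capture is therefore established in these embryos, and there is no reason to build a receptor-based sink.

1. Code the images so that the scorer does not know the graft type.
2. Apply the same limits on graft size and distance from the margin to both groups.
3. Measure the width of the spry4 domain from the margin through the grafted sector, using one threshold rule throughout.
4. Divide this by the width in an ungrafted sector of the same embryo.
5. Compare the ratios between groups with a Mann–Whitney test, taking one value per embryo.

We will report the difference with a confidence interval. A narrower domain will be read as an effect of intercepting Fgf8a.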